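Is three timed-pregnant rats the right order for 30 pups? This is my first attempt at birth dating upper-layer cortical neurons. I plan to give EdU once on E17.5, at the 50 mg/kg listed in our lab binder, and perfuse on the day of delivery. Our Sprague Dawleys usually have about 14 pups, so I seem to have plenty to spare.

Three may do, but halve your dose first. Your usual 14 comes from mothers that never received EdU. Once you exceed about 25 mg/kg, a single injection can cost you pups, and injecting as late as E17.5 is no guarantee against that. At 10 to 25 mg/kg, you can expect nearly normal litters and easily seen neurons, which makes less EdU a better fix than more rats. The exact limit isn't settled, so let one dam deliver ahead of the others. If her litter is small and the labeling is strong, try nearer 10 mg/kg.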